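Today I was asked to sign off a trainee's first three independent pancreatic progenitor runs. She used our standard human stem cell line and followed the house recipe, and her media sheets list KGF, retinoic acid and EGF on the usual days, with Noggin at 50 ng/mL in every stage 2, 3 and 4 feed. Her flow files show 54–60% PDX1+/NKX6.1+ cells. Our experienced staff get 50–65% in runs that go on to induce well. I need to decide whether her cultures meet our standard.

My only question about the readout is whether her double-positive cells mean the same thing as ours. I would doubt that if she had grown them without BMP inhibition, because an intestinal program can then sit within an apparently healthy progenitor population and go along with poor endocrine yield. In that case I would want the CDX2+ share of those cells.

Her sheets show Noggin at every feed from stage 2 onward, so that concern does not apply. She has also used the line and recipe whose endocrine performance we already know. I have no reason to order another antibody or hold her cultures for a special comparison.

I will do the normal review. I will open the files, confirm that she excluded debris and doublets, check her gates against the negative control, and recalculate double-positive cells as a percentage of single cells. If her figures stand, all three runs lie within our working range. I will then sign the training record and let her start endocrine induction as planned.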